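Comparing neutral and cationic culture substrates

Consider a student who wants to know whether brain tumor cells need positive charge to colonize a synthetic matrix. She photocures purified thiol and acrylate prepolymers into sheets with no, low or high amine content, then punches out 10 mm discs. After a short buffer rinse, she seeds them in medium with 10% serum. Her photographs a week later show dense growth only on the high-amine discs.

Most people would compare the three counts and credit the amines. However, curing can leave loose polymer and solvent inside a gel, however pure the ingredients. These probably discourage attachment, with strong charge offsetting the harm. Processing alone can thus create a gap of about an order of magnitude.

The remedy is to purify the finished discs. Dialyze part of each batch for several days in abundant water, refreshed daily, and follow with one hour in 70% ethanol. Have rinsed discs and undialyzed, ethanol-treated discs ready at the same time. Give all of them three sterile PBS washes and an hour in medium at 37°C before seeding beside tissue culture plastic.

Measure live density and cell shape on days 3 and 7. For each treatment, calculate high-amine density divided by neutral density, then test the interaction of charge and treatment by two-way ANOVA across biological replicates. When neutral recovery brings the ratio near one, the network need not be cationic. This behavior is documented only narrowly, and other cells may still need adhesive motifs.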